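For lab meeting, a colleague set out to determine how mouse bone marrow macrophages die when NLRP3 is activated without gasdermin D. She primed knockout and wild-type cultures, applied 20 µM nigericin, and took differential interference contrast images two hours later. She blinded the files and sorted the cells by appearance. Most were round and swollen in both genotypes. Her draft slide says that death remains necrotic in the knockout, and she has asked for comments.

The blinding was sound, but the experiment should be repeated with ATP before she draws that conclusion. Under nigericin, macrophages lacking gasdermin D can appear necrotic even with extensive caspase-3 and caspase-8 cleavage. An osmotic effect of the ionophore is the likely, though unproven, explanation. Sorting by appearance may therefore miss enough apoptosis to invert the result. With ATP, the knockouts should shrink and form apoptotic bodies while wild-type cells swell.

1. Prime both genotypes with LPS at 100 ng/mL for three hours. Prepare an NLRP3-inhibited or NLRP3-deleted control that will also receive ATP.
2. Load a fluorogenic DEVD substrate and 0.1 µg/mL propidium iodide (PI) two hours ahead of the trigger.
3. Capture a baseline, apply 5 mM ATP, and image immediately and every few minutes. Continue some wells beyond two hours to see secondary necrosis.
4. Compute lag = PI onset − DEVD onset for every cell. Treat the wild-type spread as simultaneous, since no validated cutoff exists.
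5. Assign apoptosis to cells that shrink and fragment with a clearly positive lag, including those that rupture later. Assign primary lysis to swollen cells with simultaneous signals. List disagreements as ambiguous, and disregard transient blebbing, which ATP can cause through its receptor.
6. Divide positive counts by the count in a detergent-permeabilized well of matching genotype and density, and plot them over time. Expect DEVD to lead by roughly an hour in knockouts and to rise with PI in wild-type cells.

Simply adding DEVD to her endpoint would not repair it, because pyroptotic macrophages also cleave the substrate. It may also enter intact cells slowly, making activation look late. Strong caspase-3 and caspase-8 cleavage, or annexin V staining without PI, would give better confirmation.

Experience elsewhere is mixed, and the supporting evidence covers just one dose of each trigger. She should run nigericin alongside ATP to see whether the difference holds in her cultures.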